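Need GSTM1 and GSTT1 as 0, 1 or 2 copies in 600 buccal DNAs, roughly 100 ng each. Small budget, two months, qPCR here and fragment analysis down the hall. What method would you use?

I'd use duplex hydrolysis-probe qPCR, running each gene against RNase P. It distinguishes one copy from two, which ordinary presence/absence PCR cannot, and fits comfortably into two months.

1. Buy validated copy number assays with short amplicons, since both genes have close paralogues and buccal DNA is often degraded. Check for common variants under the primers and probes, which can hide a copy even when replicates agree. If in doubt, run your pilot samples with a second, non-overlapping assay too.

2. Run 10 µl triplicates with 5 ng per well. That uses 30 ng per donor and about eleven 384-well plates, leaving enough for repeats. Bacterial DNA inflates buccal concentrations, so judge input by the reference Cq.

3. Pilot 30 samples, checking that target and reference efficiencies match. Include known zero-, one- and two-copy DNAs and water on every plate.

4. Call by delta-delta Cq, expecting one and two copies to cluster a cycle apart. Don't let the software assume the commonest genotype is two copies, as that is rare for GSTM1.

5. Accept a null only if the reference amplifies well, roughly below Cq 32. Repeat intermediate values and check Hardy-Weinberg proportions within ancestry groups.

If the probe quote is too high, use quantitative fluorescent multiplex PCR down the hall, with both genes and two reference loci in one tube, 10 ng DNA and about 25 cycles. It can be cheaper if capillary runs cost little, but allow two or three weeks for optimisation.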